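As a Legionella culture stops growing, cells lacking the export adaptor IcmS begin to digest DotL, a central piece of their secretion apparatus. The strain is meant to reveal which proteins need the adaptor to enter a host cell. At this stage, however, even proteins that need no adaptor are exported poorly.

The difficulty is general. When one component supports several functions, the effect of altering it is easily assigned to the only function under study.

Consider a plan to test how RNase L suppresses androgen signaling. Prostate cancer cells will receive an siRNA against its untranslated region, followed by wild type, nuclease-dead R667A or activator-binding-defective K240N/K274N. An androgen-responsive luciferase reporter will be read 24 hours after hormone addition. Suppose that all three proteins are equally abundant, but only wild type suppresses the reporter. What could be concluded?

RNA cleavage here corresponds to the adaptor's role, the function deliberately removed. The protein's shape and partner contacts correspond to DotL, assumed intact but unmeasured. Both mutants could disturb them, so their agreement might falsely establish a need for cleavage. Because nothing need be degraded, an immunoblot would give no warning.

The result would show only that these mutants do not rescue. Indeed, both fail to suppress androgen signaling, whereas Y312A, a single activator-contact substitution that also lacks detectable cleavage, suppresses it like wild type. Altered partner binding is a proposed explanation for the difference.

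Before claiming a catalytic requirement, add Y312A and residues 1–335, which preserve the interaction domain. Avoid the shorter E265X truncation, which fails to suppress. Match expression, and measure ribosomal RNA cleavage after 2-5A transfection. Give one verified inactive rescuer more weight than several failures, and test the fragment in knockout cells to exclude help from residual enzyme.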